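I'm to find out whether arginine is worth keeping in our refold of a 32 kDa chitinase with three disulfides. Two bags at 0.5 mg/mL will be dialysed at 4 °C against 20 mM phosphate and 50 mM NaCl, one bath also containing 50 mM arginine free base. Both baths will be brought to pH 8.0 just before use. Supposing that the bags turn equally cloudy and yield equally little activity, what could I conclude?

Matching the baths looks like good control, but I'd be holding constant something that the treatment itself normally changes. Any benefit that travels through that change is then blocked by the design. A null result speaks only for whatever effects remain.

The blocked change here is a rise to pH 10–10.5 or so. It probably helps by charging the chains enough to keep them apart and by speeding the exchange of disulfides. The evidence is slight, and doesn't disentangle arginine from alkalinity, but a chitinase can aggregate both without arginine and with arginine titrated down, while refolding in the uncorrected mixture. I might be comparing the two failures and omitting the success. All I could say is that 50 mM arginine doesn't rescue it at pH 8.

Before dropping the additive, I need a bath in which its alkalinity survives. I'll fix the phosphate at 8.0, put in 8.71 g/L free base afterwards, and add no acid. That will run beside the titrated version and, if there's enough protein, an arginine-free carbonate bath matched to the untitrated pH at 4 °C. The carbonate should show whether high pH alone is sufficient. I'll assay everything at one pH and let total recovered activity choose the buffer for the main batch.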